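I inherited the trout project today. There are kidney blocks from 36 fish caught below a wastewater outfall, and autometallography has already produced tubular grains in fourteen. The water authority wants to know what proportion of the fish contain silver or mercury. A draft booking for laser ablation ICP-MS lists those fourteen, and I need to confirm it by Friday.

Above all, I must add the 22 unstained fish to the booking. It feels wasteful when the stain can pick up such tiny deposits, but that sensitivity extends only to reactive inorganic metal. Fish often carry methylmercury, which could leave a slide clean and still register in the mass spectrometer. Mapping just fourteen could make my proportion far too low.

I'll cut neighbouring sections, code them, and set map thresholds from blanks and surrounding tissue. Then I'll count fish positive by both tests, by either one alone, and by neither. Map-only fish divided by 22, with a binomial interval, will tell me how misleading a clean slide was. I can't borrow that figure from human brain. Nor will an empty map cancel a well-controlled stain, as small deposits can escape ablation.

If a stained kidney maps for silver, I still won't know what seeded its grains. That takes potassium cyanide on a spare section, with our cyanide precautions, followed by fresh staining. I'll attribute the grains to silver only if they disappear.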